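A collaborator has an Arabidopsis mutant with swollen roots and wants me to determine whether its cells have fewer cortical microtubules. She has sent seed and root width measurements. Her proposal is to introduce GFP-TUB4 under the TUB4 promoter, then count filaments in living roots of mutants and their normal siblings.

I could end up mistaking unlabelled microtubules for missing ones. Although her fusion works in shoots, it remains cytosolic even in normal roots. I will keep her promoter but use GFP-TUB4(T166A), since swapping that phosphorylatable threonine for alanine gives strong root incorporation. Then I can compare filament crossings per unit length between genotypes, backed by antibody staining. The reporter is said to leave growth normal, but the evidence is thin, so I will also compare each genotype with its untransformed counterpart.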